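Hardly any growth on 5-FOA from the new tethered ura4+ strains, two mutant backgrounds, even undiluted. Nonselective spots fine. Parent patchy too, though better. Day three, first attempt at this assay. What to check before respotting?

Check the plates first, since the parent is patchy too. Streak a known ura4 deletion strain and a ura4+ strain on the same batch. The deletion should grow well and the ura4+ strain should die. Meanwhile, keep the original plates at 30 to 32°C until day five or six, as day three is early for 5-FOA.

If the deletion struggles, repour with 1 g/L 5-FOA, added after cooling to about 55°C, and make sure uracil is included (50 to 100 mg/L). If it grows well, the plates are fine and your strains are probably expressing ura4+.

In that case, confirm that the new strains carry the tether, the operator sites and an inactive endogenous ura4, since a wild-type copy picked up in a cross kills regardless of silencing. For a TetR tether, also check that neither the cultures nor the plates contained tetracycline.

Respot two or three isolates per background from log-phase cultures grown with uracil, using 5 µL of tenfold dilutions from about OD 1. Include both controls, the parent and a plate lacking uracil. If the genotypes are right and the mutants grow better than the parent without uracil but still fail on 5-FOA, they probably have a real silencing defect. RT-qPCR for ura4 will separate that from general drug sensitivity.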